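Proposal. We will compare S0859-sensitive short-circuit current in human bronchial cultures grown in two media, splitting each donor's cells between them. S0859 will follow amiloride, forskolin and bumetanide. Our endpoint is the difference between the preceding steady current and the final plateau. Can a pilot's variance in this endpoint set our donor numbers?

Review. Differences between donors would ordinarily worry me, but each donor supplies both arms. I also paused at measuring a pathway with one blocker, since a second action gets counted with the first. An inhibitor of amyloid cluster formation on fibrils, for instance, also neutralises clusters made elsewhere, disguising their origin.

S0859 does have another action in these cultures: a small, short-lived rise that survives CFTR block and is inhibited by CaCCinh-A01, probably a calcium-activated chloride current. Anyone fitting the decline would have to exclude, suppress or subtract it.

To bias a result, though, that current must be flowing when the measurement is taken. Your first reading precedes it, and your second comes after it has passed, so the endpoint should be little affected. Go ahead with the pilot, calculate the between-media difference for each donor, and use the variance of those differences in an ordinary paired power calculation.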